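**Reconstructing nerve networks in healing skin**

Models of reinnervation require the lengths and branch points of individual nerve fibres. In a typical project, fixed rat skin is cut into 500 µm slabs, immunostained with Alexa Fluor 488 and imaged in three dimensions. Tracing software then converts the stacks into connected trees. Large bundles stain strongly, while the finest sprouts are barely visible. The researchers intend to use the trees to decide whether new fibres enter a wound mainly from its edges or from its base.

A traced tree is only as reliable as its faintest connections, and these depend on the mounting medium. Conventional RIMS makes tissue transparent with 80-88% iohexol. This compound and its iodinated relatives also darken xanthene fluorophores such as Alexa Fluor 488, and more iohexol leaves less light. Bundles remain visible while sprouts may break into fragments, obscuring their origin. Antifade additives are unlikely to recover them.

It is better to obtain part of the refractive index elsewhere. To make OPTIClear, dissolve iohexol (3.2 g), N-methylglucamine (2.0 g) and 2,2'-thiodiethanol (2.05 mL) in water, add hydrochloric acid to pH 7-8, and dilute to 10 mL. Give washed slabs six hours of gentle mixing at 37 °C in at least threefold their volume, then image directly in that medium.

This lessens the penalty without removing it, and evidence outside brain is limited. Before tracing, use spare slabs to express background-corrected surface intensity in each candidate as a fraction of its buffer value, holding acquisition constant. Take the brightest candidate that shows sprouts at full depth.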